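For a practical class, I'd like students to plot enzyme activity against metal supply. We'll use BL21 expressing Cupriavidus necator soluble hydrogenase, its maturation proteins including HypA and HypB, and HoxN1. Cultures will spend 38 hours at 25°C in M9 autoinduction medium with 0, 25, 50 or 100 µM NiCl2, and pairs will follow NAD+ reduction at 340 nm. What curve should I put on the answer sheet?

Look at the size of your first step up from zero. A series shows a rising response only if it samples the range where supply is limiting, and that range can sit in very different places in similar systems. Step over it, and all you see is the plateau or the decline.

Your cells may have all the nickel they can use at 1 µM. With HoxN1, 25–100 µM can markedly depress both activity and growth, possibly through toxicity, though that isn't established. So I'd expect very little activity at zero, followed by three points that are flat or falling, all below an unseen peak. Students would probably name 25 µM as the optimum and greatly overestimate the requirement.

You may have seen activity climbing to 100 µM for the regulatory hydrogenase under IPTG induction. That can happen even with a permease. Results vary between labs, and the reason hasn't been found, so rehearse with your own strain before printing anything.

Run 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, noting culture density and expressing activity per mg of protein. Good extracts should reach roughly 4–7 U/mg. Draw the answer sheet from that rehearsal, and give the class four doses that show its shape, most likely 0, 0.3, 1 and 100 µM.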